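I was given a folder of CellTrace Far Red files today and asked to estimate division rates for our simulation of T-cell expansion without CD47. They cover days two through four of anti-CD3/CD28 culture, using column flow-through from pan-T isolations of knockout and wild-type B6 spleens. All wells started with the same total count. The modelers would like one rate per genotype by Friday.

I could fit the peaks straight away, but the model would treat every event as a T cell. I need the kit's antibody list first. If it catches NK cells by CD49b, CD11b and B220, immature ones without those markers will have flowed through, and knockout spleens have more to contribute. They won't just sit in the undivided peak, either. They cycle in these cultures, the knockout ones more, so I could mistake NK growth for a T-cell rate.

I therefore need CD3, CD4, CD8 and NK1.1 on both genotypes, at isolation and at every harvest. The starting samples will give me CD3+ purity and the CD3−CD4−CD8−NK1.1+ share of live singlets. True T-cell input is the plated count multiplied by the CD3+ fraction. For fitting, I'll use NK1.1-negative CD4+ and CD8+ events, because CD3 dims after stimulation.

If those channels are missing, I'll request a rerun. Starting purity alone can't correct a mixture that changes during culture. I know of no reliable figure for this bias, so I'll fit with and without gating. My rates stay provisional until sorted cells agree, since NK cells might also influence their neighbors.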